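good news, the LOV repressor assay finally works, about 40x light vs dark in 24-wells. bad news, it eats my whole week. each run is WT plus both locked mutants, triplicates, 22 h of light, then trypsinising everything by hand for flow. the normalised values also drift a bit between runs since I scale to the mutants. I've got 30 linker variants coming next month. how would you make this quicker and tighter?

I'd move to 96-well plates read on a flow cytometer with a plate loader, and stop scaling to the mutants. Dividing by two noisy controls, especially one near background, may well be causing your drift. They may also not be fully locked, since AsLOV2 C450V and I532E/A536E can still switch substantially over 22 hours of light. This varies between constructs, so compare each mutant's light and dark values in your existing runs. If the dark control responds, try Q513L, checking that it stays near WT's dark output in both conditions.

1. Reverse transfect from master mixes with a multichannel, starting at about 20,000 cells and 100 ng DNA per well for HEK-like cells. Include a constitutive fluorescent marker.
2. Put the 30 variants, WT and both mutants in single wells on matched light and dark plates, avoiding the edges. Three separate days tell you more than triplicates within one run.
3. Harvest in the plate with 30 microlitres of TrypLE, then add 120 of buffer containing serum and EDTA. Fix the cells if you want to batch the flow.
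4. Gate on a fixed marker window, subtract autofluorescence, and report light, dark and their ratio. Use WT as the between-run reference and the mutants as quality checks.
5. Keep the 22 hours, cell density and cytometer settings constant, and run calibration beads.

Do one pilot with your current three constructs before the variants arrive, checking that illumination is even and the 40-fold range survives. Then take only the best five into full runs.

If you have no plate loader, a secreted luciferase reporter avoids harvesting altogether, though you lose single-cell information and should change the medium when the light starts.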